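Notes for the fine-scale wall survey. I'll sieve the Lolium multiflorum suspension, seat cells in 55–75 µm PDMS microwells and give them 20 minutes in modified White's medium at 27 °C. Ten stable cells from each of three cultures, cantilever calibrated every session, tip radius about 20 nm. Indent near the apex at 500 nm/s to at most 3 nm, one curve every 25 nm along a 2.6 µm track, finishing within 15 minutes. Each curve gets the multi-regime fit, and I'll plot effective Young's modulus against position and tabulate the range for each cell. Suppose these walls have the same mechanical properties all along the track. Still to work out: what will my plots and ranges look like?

I'll get about 105 curves per track, each with at most 3 nm, or 6 ms, of indentation. How well can that fix a modulus? For a surface of roughly 1–10 MPa, a 20 nm tip gives peak forces around 40–400 pN, against noise of perhaps tens of piconewtons. Force also rises gradually from contact, so I could easily misplace the contact point by 0.5–1 nm.

At a given force, a Hertz-like modulus scales as depth to the power −1.5, so a 1 nm error gives roughly 0.65 or 1.8 times the true value. Staying within 10% would need contact located to about 0.2 nm. The multi-regime fit cannot recover missing information, and calibration doesn't remove curve-to-curve error. The range then picks out the extremes, spanning about five standard deviations for 105 points.

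So I expect jagged plots with apparent soft and stiff spots, and ranges plausibly spanning twofold to severalfold in every cell, even though the walls are uniform. Before interpreting any feature, I'll repeat curves at one spot and retrace the track. A uniform wall should scatter about as much at one spot as along the track, and its noise peaks won't recur at the same positions.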